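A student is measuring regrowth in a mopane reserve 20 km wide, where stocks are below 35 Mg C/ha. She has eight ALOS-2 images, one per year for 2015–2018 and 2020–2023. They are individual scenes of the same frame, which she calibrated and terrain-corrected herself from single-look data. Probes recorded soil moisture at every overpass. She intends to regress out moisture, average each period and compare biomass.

1. When can this approach leave false change?

Annual mosaics join paths from different dates. Their stripes may resist moisture correction, probably partly because of provider adjustments. One then compares all early–late year pairs and downweights years involved in locally outlying path combinations.

2. Does that concern apply here?

No. Her individual scenes cover one frame, so there are no joins or mosaic adjustments to obscure the moisture response.

3. How should she proceed?

She should fit backscatter against moisture at stable sites, remove that effect, average each period, convert to biomass and subtract, as planned.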